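A bacterial geneticist would naturally assume that once a missing protein is back, its function is back. But give a Pseudomonas parB mutant a good copy of that gene next to the bad one, and protein levels can look normal while chromosome segregation stays faulty. We don't know why.

A biochemist might equally assume that DNA clinging to cohesin after cold, salty washes has entered that protein's ring. Yet it can be caught at an earlier stage, enclosed between cohesin and its loader. No common mechanism is implied. Both people have simply mistaken a milestone for the destination.

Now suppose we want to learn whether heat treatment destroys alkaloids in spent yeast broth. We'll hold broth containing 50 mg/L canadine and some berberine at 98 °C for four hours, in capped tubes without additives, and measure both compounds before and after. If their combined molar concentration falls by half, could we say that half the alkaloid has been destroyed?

Our milestone is the loss of the canadine peak. Like the restored protein or the retained DNA, it shows that something has happened, without showing how far things have gone. Berberine is four electrons away, and we aren't measuring anything in between. Much of our supposedly destroyed alkaloid is probably sitting there, so we would overrate the treatment.

What the analogies can't tell you is that further heating often brings it back into view. By 36 hours, product can be about four times its four-hour level. So heat matched replicate tubes for 0, 4, 12, 24, 36 and 48 hours, continuing until berberine stops increasing. Subtract the berberine you began with to find how much canadine really became product, which may be about a third to 80%. Count only the deficit remaining at that plateau as loss.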